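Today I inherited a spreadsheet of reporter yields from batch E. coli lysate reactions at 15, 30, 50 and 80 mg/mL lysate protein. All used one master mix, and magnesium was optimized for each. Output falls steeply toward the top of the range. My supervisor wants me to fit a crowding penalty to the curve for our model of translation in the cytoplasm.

Denser lysate needs more nucleoside triphosphates (NTPs) to reach its best yield. A series made with one master mix therefore moves further from its optimum as protein rises. If I fit this curve, I may assign to crowding a loss that two or three times the NTPs would largely reverse. The magnesium optimization doesn't rule that out.

Before fitting, I need each lysate concentration run at 1×, 2× and 3× NTPs, where 1× is 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Wherever yield is still rising, I'll extend toward 6×, and then I'll readjust magnesium around each best level. Simply tripling NTPs everywhere would distort the curve too, because that inhibits dilute lysate.

I'll model the best yield at each concentration and show the original curve alongside it. The shift has been characterized only narrowly, so I'll confirm it in our lysate on different days. Its mechanism is also unsettled, which means I shouldn't describe any recovery as proof that transcription was short of substrate.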